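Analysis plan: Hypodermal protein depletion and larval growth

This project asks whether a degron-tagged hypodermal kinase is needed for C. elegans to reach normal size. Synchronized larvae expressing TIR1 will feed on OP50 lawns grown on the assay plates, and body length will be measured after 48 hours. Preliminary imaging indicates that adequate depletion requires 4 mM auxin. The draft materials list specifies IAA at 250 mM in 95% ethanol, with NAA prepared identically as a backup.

Auxin formulation will be an explicit factor, and water-dissolved potassium NAA (K-NAA) will replace the backup. At 4 mM, free-acid NAA in ethanol is unlikely to rescue a poor IAA lawn, and with either acid, food shortage could be mistaken for a kinase requirement.

A pilot will measure tagged and untagged animals on IAA, matched ethanol, K-NAA and plain agar. The ethanol control will contain 95% × 4 / 250, or 1.52%. K-NAA plates will receive 16 mL of 250 mM aqueous stock per liter.

Because the lawn effect rests on sparse evidence and its size is unknown, we will first photograph identically seeded plates. An additional K-NAA condition with 1.52% ethanol will help distinguish solvent from chemical form. If lawns are unequal, every condition will receive the same quantity of concentrated bacteria.

For each auxin, we will subtract mean control length from mean treated length, then subtract the corresponding difference in untagged animals. The two estimates will be reported separately, since these compounds can yield different phenotypes and neither is a dependable reference. We will accept a small or absent growth effect only if it holds on both, with depletion confirmed in the hypodermis.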